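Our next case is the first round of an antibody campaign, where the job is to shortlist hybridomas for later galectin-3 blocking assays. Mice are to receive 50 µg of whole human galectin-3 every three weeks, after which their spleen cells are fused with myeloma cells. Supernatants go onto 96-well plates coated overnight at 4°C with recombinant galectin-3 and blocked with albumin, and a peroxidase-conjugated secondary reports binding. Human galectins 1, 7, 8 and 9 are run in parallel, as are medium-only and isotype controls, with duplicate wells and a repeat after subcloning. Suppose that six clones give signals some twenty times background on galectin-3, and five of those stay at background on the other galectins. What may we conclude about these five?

A coated well holds roughly 100 ng of galectin-3, or about 4 pmol, while 100 µL of supernatant at a typical 1 to 50 µg/mL supplies roughly 1 to 30 pmol of IgG. Antibody concentrations of roughly 10 to 300 nM can bring both strong and moderate binders near saturation, so the signals cannot rank affinity. The same abundance makes the negative results informative, because substantial cross-reactivity should show, provided the other galectins coated properly.

Galectin-3 is a lectin, so it could capture antibodies or the conjugate through their sugars. To explain the result, this would have to produce twenty times background in particular clones while sparing the medium and isotype controls. Fc glycans are largely buried and make poor ligands, and serum glycoproteins in the medium would compete for the sites. An unusually glycosylated clone is possible, but five are unlikely.

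Adsorption could also unfold some galectin-3 and favour antibodies against distorted protein. However, even a tenth remaining intact would leave roughly 10 ng per well, ample for a peroxidase readout, so native-specific antibodies should still be found. The mice received whole protein, the carbohydrate-binding domain is a compact fold, and the N-terminal tail is already flexible in solution. An individual clone might prefer the adsorbed form, but the shortlist would fail only if nearly all five did, which is unlikely. The subsequent assays with soluble protein will remove any such clone.

The five may therefore be taken as galectin-3 binders with no detectable cross-reaction with galectins 1, 7, 8 and 9 under these conditions, and all should go forward once binding is retained after subcloning. Their affinity and blocking ability remain to be measured, since some may bind the tail or another site away from the sugar-binding groove. Titrating the purified antibodies in the planned blocking assays is the appropriate next step.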